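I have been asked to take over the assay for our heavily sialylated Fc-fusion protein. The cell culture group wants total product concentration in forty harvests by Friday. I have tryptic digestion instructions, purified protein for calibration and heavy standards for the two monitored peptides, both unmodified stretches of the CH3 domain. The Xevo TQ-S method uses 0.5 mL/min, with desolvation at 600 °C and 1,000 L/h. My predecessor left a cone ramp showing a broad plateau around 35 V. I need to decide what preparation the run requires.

A sialylated protein and a hot source make me pause. If I were measuring its glycopeptides, that much heat and gas could remove sialic acid and shift the apparent glycoform distribution, and the cone plateau would offer no reassurance. But both monitored peptides are unmodified pieces of CH3. Digestion separates them from the glycosylated regions, and sugar loss from other peptides cannot change how much of them is present. Routine tuning for sensitivity is appropriate.

I will proceed in this order.

1. I will keep the heat and gas, which suit the LC flow, and leave the cone at 35 V. Several injections of a standard digest will confirm stable retention and signal.

2. I will check the collision energies and use one quantifier and one qualifier transition for each peptide.

3. I will prepare at least six calibration levels of purified protein in product-free spent medium, covering the expected titers. Blanks and separately prepared low, middle and high controls will accompany them.

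4. I will digest calibrants, controls and harvests together, adding the same amount of heavy peptides to each. Calibrating with whole protein helps account for digestion recovery.

5. I will randomize the harvests, spread the controls through the run and place a blank after the top calibrant to check carryover.

6. I will fit the light-to-heavy area ratio against concentration, weighting the fit if scatter grows with concentration. Each harvest's titer is its interpolated value multiplied by its dilution factor.

7. I will confirm that the controls meet our acceptance limits, the qualifier ratios match the standards and the two peptides agree. Anything above the curve will be diluted and repeated.

If those checks pass, I can send the concentrations on Friday without further source development.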